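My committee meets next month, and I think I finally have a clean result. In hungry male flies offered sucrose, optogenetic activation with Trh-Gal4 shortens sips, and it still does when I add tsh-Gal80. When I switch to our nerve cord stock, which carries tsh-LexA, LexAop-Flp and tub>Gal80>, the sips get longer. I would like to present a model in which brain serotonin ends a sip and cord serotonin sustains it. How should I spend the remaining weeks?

Most people would first add replicates and treat the opposite effects as a brain-versus-cord split. More flies cannot establish that split, because your restricted genotypes may overlap. The flip-out can retain a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, and a small subset can oppose its parent population. The SEL cells matter especially because their position matches sugar-responsive neurons, although their identity and role are unproven.

Spend the first week dissecting several flies of each behavioral genotype. Stain for serotonin and the effector tag, and count labeled cells in both clusters.

Next, repeat the comparison in fed and 24-hour-starved males, with unlit siblings and illuminated genetic controls. Trigger light on food contact, because cord serotonin slows locomotion.

Meanwhile, start crosses to activate SEL selectively or eliminate the remaining brain expression. Your model needs the longer sips to persist in flies whose brains are verifiably unlabeled.

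Until then, tell your committee that activating cord, SEL and PLP neurons together lengthens sips in starved males.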